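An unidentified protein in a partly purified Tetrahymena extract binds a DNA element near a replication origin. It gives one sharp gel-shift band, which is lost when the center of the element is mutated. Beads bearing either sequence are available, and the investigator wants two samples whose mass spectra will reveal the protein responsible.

Wild-type beads collect factor plus background, while mutant beads collect background plus a little factor. A direct comparison is thus crowded, and subtraction may erase the answer.

Now consider the supernatants. Both have lost sticky proteins, but only the wild-type-bead supernatant has lost most of its factor. Therefore put that supernatant on fresh mutant beads as the control, and put the mutant-bead supernatant on fresh wild-type beads for capture. Compare these second eluates by spectral counts. Practical evidence is sparse, so verify that only the wild-type eluate shifts the probe.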